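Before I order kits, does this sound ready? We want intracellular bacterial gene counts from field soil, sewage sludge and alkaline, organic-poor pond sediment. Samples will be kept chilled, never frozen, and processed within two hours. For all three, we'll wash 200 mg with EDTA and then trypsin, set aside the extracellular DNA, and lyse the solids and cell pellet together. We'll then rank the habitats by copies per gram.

People often worry about thawing cells spilling DNA into the wrong fraction, but your samples are never frozen.

My hesitation is that three different backgrounds go through the extraction with the thing you are measuring. Identical handling doesn't ensure equal recovery when the background takes part. One material may give up extra target, while another takes away more than it offers, conceivably by adsorption or by sheltering cells. The reason isn't settled.

Your method is a sensible start for soil and sludge, where including solids can improve yield. In sediment like yours, it can recover less than 1% of the cells' DNA. The pond could finish last simply because its DNA was hardest to retrieve.

Choose the lysis step for each matrix, because even 200 mg of solids can outweigh the benefit of their attached cells. For the pond, begin with three washes in 0.12 M sodium phosphate, pH 8. Leave the solids behind at 500×g, harvest cells at 10,000×g, and beat those alone.

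Experience elsewhere is mixed, so verify all three choices. Give replicates about 10^7 each of identifiable gram-positive and gram-negative cells, wait 15 minutes, and extract pellet only, solids only and the two combined. Keep buffers constant within each comparison, and measure native 16S as well. Wherever combining does worse than the pellet, drop the solids or extract them apart, and report recovery beside each habitat's count.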